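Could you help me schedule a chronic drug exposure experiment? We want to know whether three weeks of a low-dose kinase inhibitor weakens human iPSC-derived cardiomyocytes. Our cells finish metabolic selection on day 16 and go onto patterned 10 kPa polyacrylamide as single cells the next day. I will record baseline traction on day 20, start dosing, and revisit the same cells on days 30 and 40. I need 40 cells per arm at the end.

Your drug comparison needs vehicle controls that stay healthy, so keep both arms in glucose-free lactate medium through day 40. The customary return to glucose gives bigger, stronger cells at baseline, but they tend to weaken and die sooner, which could obscure the inhibitor's effect.

1. Use glucose-free RPMI 1640 with glutamine, B27 containing insulin, and 4 mM sodium DL-lactate, with no glucose recovery period.
2. Add 5 µM Y-27632 and 5% KnockOut Serum Replacement at replating, and withdraw both after 24 hours.
3. Save about 120 cell positions per arm, since you may lose two thirds even without drug. Add more if you expect the dose to kill cells.
4. Feed every two days, and record under 1 Hz pacing, confirming that each cell follows.
5. Divide each cell's force by its day 20 value and compare geometric means between arms. Report retention too, because a drug that kills weak cells can appear beneficial.

Support for this medium is narrow and results differ between labs. Before dosing anything, take untreated cells from your line to day 40 in both media.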